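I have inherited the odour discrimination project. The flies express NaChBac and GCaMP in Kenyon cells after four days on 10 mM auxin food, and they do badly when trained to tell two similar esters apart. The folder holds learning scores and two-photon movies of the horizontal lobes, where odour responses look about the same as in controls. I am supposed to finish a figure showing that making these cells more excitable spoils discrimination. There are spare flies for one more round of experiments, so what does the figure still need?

Above all, I need to count spikes against injected current on day four, when the flies are trained. The lobe movies cannot establish excitability. After days of NaChBac expression, axonal and dendritic calcium can return to normal in Kenyon cells that barely fire. Slow depolarisations probably admit the calcium, helped by local compensation, though that explanation is inferred.

I will make somatic whole-cell recordings in vivo from about ten cells per group. Controls will lack the channel and get the same auxin food. Holding near −60 mV, I will give one-second steps from −40 to +100 pA in 10 pA increments, adjusting the range until controls fire reliably.

Then I will compare rate against current, peak rate and input resistance. Only fast, narrow events count as spikes, and they are small at the soma, so I must inspect the traces. Plateaus longer than 100 ms get their own column.

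I also want proof that the channel works. In voltage clamp I will step from −100 mV to voltages up to +30 mV, apply a 50 ms moving median, subtract the current in the last 100 ms and take the inward peak in the first 100 ms. I expect a few hundred picoamps, with almost none in controls. Recordings below 0.8 GΩ can mask it, so I will analyse with and without them.

If patching defeats me, I will image odour responses in the cell bodies and average ΔF/F over all of them, silent ones included, with no threshold.

Extra spikes at a given current would support our story. Fewer would mean suppression, and unchanged input resistance would argue against blaming leaky recordings. In that case the hyperexcitability claim comes out, and we need another manipulation, checked the same way. NaChBac does excite some other neurons, but I cannot assume that for ours.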